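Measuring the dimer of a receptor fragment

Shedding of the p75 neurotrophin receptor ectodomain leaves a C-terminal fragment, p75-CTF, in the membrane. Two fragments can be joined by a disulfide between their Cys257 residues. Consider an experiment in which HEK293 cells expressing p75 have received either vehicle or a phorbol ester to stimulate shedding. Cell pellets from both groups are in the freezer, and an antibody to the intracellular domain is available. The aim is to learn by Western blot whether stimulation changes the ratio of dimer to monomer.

A blot run hastily without reductant may overstate the ratio. Under these conditions p75-CTF can give a heavy smear and little monomer, probably because protein is trapped in large aggregates. The denominator is then too small by an unknown amount. The remedy is sample buffer with 1% β-mercaptoethanol, which clears the smear while sparing the transmembrane-linked dimer.

1. Lyse the pellets cold with protease inhibitors and 10 mM iodoacetamide. This limits disulfide formation after lysis but may not prevent smearing.
2. Prepare one lysate in SDS sample buffer at 0%, 1% (about 140 mM) and the standard 5% β-mercaptoethanol. Separate the conditions with empty lanes, because reductant diffuses. Do not substitute equimolar DTT, as even 20 mM can reduce purified dimers.
3. Probe for the intracellular domain. At 1%, look for less smear, a clear monomer near 25–30 kDa and a dimer near 50 kDa. Lower the concentration if the dimer is lost, or raise it slightly if the smear remains.
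4. Verify that the dimer collapses on full reduction and is missing from a C257A mutant.
5. Prepare all vehicle and stimulated samples at the chosen concentration, with identical heating and time in buffer, since both affect partial reduction.
6. Divide dimer signal by monomer signal in each lane, and report the reductant concentration. These ratios compare identically prepared samples and are not absolute proportions in cells.

A weak dimer may simply mean that the fragment is scarce. Inhibiting γ-secretase with 10 µM compound E for 16 hours supplies a positive control, although it alters the biology. Noncovalent oligomers are detected only after cross-linking, for example with BS3 on intact cells.

The 1% figure rests on one laboratory's experience without a reported titration, and aggregation is an unproven explanation, so step 2 should not be skipped. With other proteins, try low reductant only if reductant-free samples smear, because more accessible disulfides may break.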